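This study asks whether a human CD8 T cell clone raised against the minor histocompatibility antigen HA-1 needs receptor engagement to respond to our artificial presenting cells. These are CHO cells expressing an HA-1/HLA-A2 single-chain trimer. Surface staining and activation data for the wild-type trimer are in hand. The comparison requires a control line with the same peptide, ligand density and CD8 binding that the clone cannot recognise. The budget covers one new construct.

The control will carry V152E, numbered from the start of the mature heavy chain, because this substitution can silence unrelated A2-restricted TCRs while preserving expression and CD8 function. We will not use the published hotspot mutation K66A. Hotspots transfer unreliably between peptides, and a partly impaired ligand can still activate T cells. K66A can also lower surface expression even when the peptide is tethered.

Evidence for V152E covers few specificities, so the line must pass three checks before it enters the analysis.

1. After transient transfection of the mutant HA-1 trimer and about three hours of coculture, CD107a, IFN-γ and TNF must all match the background from untransfected cells.
2. That silence must hold in stable clones with high HLA-A2 staining matched to wild type.
3. The line must enhance another clone's response to a small amount of that clone's coexpressed wild-type agonist, without stimulating it alone. This tests CD8 function.

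We will report success as loss of activation, since binding is not measured. The final control cells will carry no wild-type agonist.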